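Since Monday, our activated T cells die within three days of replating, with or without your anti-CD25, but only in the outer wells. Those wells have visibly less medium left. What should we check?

This looks like evaporation, which concentrates the salts in the outer wells until the cells die. The anti-CD25 isn't implicated, since wells without it die too.

Given the sudden onset, check the incubator's water pan first, as it may be dry or have been left out after cleaning. Refill it with warm sterile water. Next, check that the door and gasket seal, and verify the temperature with an independent thermometer. Then ask what else changed on Monday, such as a shelf nearer the fan, heavier door traffic, different plates or lids, or a smaller fill volume.

For the next run, assuming 96-well plates, put cells in the inner 60 wells at 200 µL and fill the perimeter with sterile PBS. Keep plates away from the fan and door. If you need every well, use moated plates or a loosely covered humidified box inside the incubator.

To confirm the fix without spending cells, put a plate of medium in this incubator and another in a trusted one, then compare edge and centre volumes after three days. If only yours still dries out, move your cultures and have it serviced. If both do, suspect the plates or lids.

Repeat any important experiments from the affected plates, because surviving wells may also have become concentrated.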